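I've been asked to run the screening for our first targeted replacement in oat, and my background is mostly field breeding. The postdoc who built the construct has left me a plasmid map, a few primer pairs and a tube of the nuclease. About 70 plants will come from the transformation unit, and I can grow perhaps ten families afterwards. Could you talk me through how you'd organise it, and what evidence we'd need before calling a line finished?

I'd screen all 70 plants by PCR, rank the positives with a nuclease digest and sequencing, and save your ten family slots for the best independent events. Targeted replacement in cereals is rare, so 70 may give one or none. Ask now about a second batch.

Before they arrive, have a molecular colleague check the primers against the entire map and your cultivar. You need a pair for each junction, with one primer in the new sequence and one beyond the homology arm (the flanking DNA copied into the donor), plus a pair spanning the whole site. If the construct carries the target's promoter anywhere, it can recombine with itself and give a convincing junction elsewhere in the genome. Oat is hexaploid, so the primers must distinguish your target from its related copies. Keep the nuclease frozen as labelled, and confirm that replacement destroys its cut site.

Then work in this order:

- Label each plant with its source callus, since plants from one callus may be the same event.
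- Test both junctions and an endogenous gene. Include water, wild type, wild type mixed with donor plasmid, and ideally a synthetic positive control for each junction.
- Digest the spanning product with the nuclease, alongside wild type that cuts completely. Put fully resistant plants with any junction first, even an oversized one, as they probably had strong, early cutting. Half-cut plants come next, since apparent heterozygotes can be chimeras or carry donor elsewhere. This ranking is tentative, and mutations alone also block cutting, so progeny must decide.
- Resample positives from separate tillers and sequence the products. Favour plants positive throughout, because chimeras may not transmit.
- Bag panicles and harvest tillers separately. Keep seed from the remaining positives as reserves.
- Genotype 20 to 30 T1 seedlings per family in trays, potting on only carriers. Expect a quarter to be homozygous from a uniformly heterozygous parent, and fewer from a chimera.

I'd call a line finished when you have:

- The exact intended sequence across the replacement, both arms and into the flanking genome, using long-range PCR, since one end can be correct and the other rearranged.
- Homozygosity, with the original allele absent and no segregation in about 20 T2 plants.
- No nuclease gene, marker, backbone or stray donor, checked by several PCRs and a DNA blot or, for regulatory purposes, genome sequencing.
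- Unchanged related copies and likely off-target sites.
- The expected expression or phenotype compared with noncarrier siblings.

Aim for two independent lines, and backcross if tissue culture has left off-types.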